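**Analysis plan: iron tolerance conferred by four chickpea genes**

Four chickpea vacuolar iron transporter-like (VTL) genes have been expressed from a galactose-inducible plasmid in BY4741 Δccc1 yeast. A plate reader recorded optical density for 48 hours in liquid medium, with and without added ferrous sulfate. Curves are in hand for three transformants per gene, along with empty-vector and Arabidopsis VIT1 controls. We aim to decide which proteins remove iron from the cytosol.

The host is BY4741, which can conceal VTL rescue that is visible in DY150, a W303 derivative. Replicate wells and transformants cannot reveal this, since all share one background. Any gene whose high-iron curves match empty vector will therefore be classed as inconclusive, even if VIT1 rescues. We will rerun it in DY150 Δccc1, with all controls rebuilt in that background, and compare it with the empty-vector mutant before interpreting it. Evidence for this strain effect is limited, so we will report both hosts side by side.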